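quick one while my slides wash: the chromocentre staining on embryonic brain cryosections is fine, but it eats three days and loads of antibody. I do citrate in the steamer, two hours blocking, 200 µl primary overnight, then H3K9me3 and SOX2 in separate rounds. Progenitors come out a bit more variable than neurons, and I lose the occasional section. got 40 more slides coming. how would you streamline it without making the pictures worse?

Put both primaries on together, which should save a day, provided they're from different hosts.

- Keep the citrate step, but cut blocking to 30 to 60 minutes.
- Use 50 to 80 µl under Parafilm in a humid box overnight, at your current dilutions.
- Add cross-adsorbed secondaries and DAPI together for an hour.
- To keep sections on, use Superfrost Plus slides, dry for an hour before staining, and let them cool in the citrate.

If both primaries are rabbit, switch to a goat or rat SOX2. Compare two slides with your current protocol first, then run the rest in batches of about ten with groups mixed. The extra progenitor variability is plausibly just the cell cycle, so I wouldn't chase it.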